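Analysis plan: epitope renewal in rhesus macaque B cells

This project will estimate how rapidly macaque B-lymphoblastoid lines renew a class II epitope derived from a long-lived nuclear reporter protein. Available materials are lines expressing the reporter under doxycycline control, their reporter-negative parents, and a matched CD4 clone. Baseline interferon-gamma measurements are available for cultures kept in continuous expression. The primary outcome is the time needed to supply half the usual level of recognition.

The conventional design would add doxycycline and time the response, but this would count the days needed to accumulate reporter as part of renewal. We will instead acid-strip cultures that already present the epitope. A prolonged cold exposure can remove class II recognition as well as class I, so class II will not serve as an acid-resistant control.

Treatment. PBS-washed cells will be gently suspended for 20 minutes on ice in 0.131 M citric acid with 0.066 M Na2HPO4 at pH 3.1. They will be neutralised in excess complete medium, washed several times and recultured with expression maintained.

Sampling. Stripped and unstripped cultures will be sampled immediately, at 4, 8, 12 and 24 hours, and daily for four more days. To stop renewal during the assay, samples will receive 1% paraformaldehyde for 10 minutes, then 0.2 M glycine for 10 minutes, and a wash.

Readout. Wells will initially contain 100,000 targets and 2,000 T cells, with interferon-gamma measured after 18 hours. A peptide titration must place the responses below saturation.

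Acceptance criteria. Support for this treatment is limited to a few epitopes in human lymphoblastoid lines, and the evidence on viability is preliminary. A macaque pilot must therefore show near-zero recognition immediately after stripping, good survival both then and after reculture, and stimulation of the clone by stripped cells given peptide. If recognition persists, we will adjust the exposure and repeat these checks before interpreting any recovery.

Calculation. Relative recognition will be (stripped − parental)/(unstripped − parental), using samples from the same time. We will interpolate the time at which each line crosses 0.5, or report that it did not do so within the sampling period. This outcome will be described as recovery of T cell recognition, since the assay does not count peptide complexes.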